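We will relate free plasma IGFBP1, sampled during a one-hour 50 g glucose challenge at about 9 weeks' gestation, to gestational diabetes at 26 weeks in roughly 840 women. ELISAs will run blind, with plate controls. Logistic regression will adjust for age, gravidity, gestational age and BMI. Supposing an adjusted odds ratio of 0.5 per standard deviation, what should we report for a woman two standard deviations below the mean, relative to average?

These samples follow a glucose drink, and the resulting insulin suppresses hepatic IGFBP1 production. Protein already in the circulation takes time to clear, however, so the fall within the first hour should be modest, with most of the decline coming later. Every woman receives the same load, and a shared proportional fall would leave her position in standard deviation units unchanged. Differences in insulin response should be small in their effect beside the severalfold spread in IGFBP1 between women. We will therefore read the estimate as it stands, describing the marker as measured during the challenge.

The model is linear in log odds, so two standard deviations below the mean corresponds to an odds ratio of 0.5 raised to the power −2, which is 4. We will report **four times the odds of gestational diabetes** relative to a woman with average IGFBP1 and the same age, gravidity, gestational age and BMI. The confidence limits follow by raising each per-standard-deviation limit to the power −2 and reversing their order.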